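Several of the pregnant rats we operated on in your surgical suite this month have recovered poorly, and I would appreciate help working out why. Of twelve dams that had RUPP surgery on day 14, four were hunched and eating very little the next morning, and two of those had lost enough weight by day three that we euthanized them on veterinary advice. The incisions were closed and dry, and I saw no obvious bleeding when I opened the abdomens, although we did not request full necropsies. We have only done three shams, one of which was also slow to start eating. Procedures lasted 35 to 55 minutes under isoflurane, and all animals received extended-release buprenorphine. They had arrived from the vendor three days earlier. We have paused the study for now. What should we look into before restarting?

My best bet is surgical stress in dams still recovering from transport, with ischemia from the aortic clip possibly explaining the worst two. One slow sham hints at a shared cause, but three are too few to tell.

1. Allow about a week of acclimation by ordering dams earlier in gestation.

2. Review temperature and fluid records with us. Keep rectal temperature near 37°C, give about 10 ml/kg of warm saline subcutaneously, keep exposed organs moist, and provide warmth and wet food afterward.

3. Check analgesia with the vet. Buprenorphine can suppress appetite and cause bedding ingestion, while inadequate relief also causes hunching. Verify the dose, score pain, use paper liners and consider an incisional local anesthetic.

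4. Gauge the clips, usually 0.203 mm for the aorta and 0.100 mm for the ovarian arteries, and confirm that the aortic clip sits below the renal arteries. That gap nearly occludes the aorta at placement, so even correct clips can cause ischemic injury. Cold or weak hindlimbs, or total litter loss, suggest excessive restriction.

Necropsy is the quickest way to separate these, so submit any retained carcasses. Look for a stomach full of bedding, dead fetuses, infarcted kidneys, injured bowel or peritonitis. Also compare cases by surgeon, duration and clip batch.

Restart with three shams and three RUPP dams, checked twice daily against agreed endpoints. If only RUPP dams struggle, have an experienced surgeon watch clip placement. If both do, revisit anesthesia, analgesia and asepsis. If ischemia persists despite good placement, pilot a wider aortic gap, starting near 0.43 mm for moderate restriction. Check flow with a distal probe and measure blood pressure, since the hypertension may not match conventional RUPP.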